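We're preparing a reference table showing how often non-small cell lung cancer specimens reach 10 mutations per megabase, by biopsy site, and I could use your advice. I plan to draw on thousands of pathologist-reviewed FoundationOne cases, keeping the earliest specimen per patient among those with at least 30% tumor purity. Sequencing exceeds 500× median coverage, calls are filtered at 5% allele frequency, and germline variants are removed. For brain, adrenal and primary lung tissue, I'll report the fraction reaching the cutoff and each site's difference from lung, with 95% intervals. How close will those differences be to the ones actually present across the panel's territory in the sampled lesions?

Consider a mutant DNA molecule leaving the patient. Its sequence survives the wait before fixation, but formalin and storage can deaminate cytosines. Those lesions are scattered, so few should reach 5% of reads at 500× and survive artifact filtering. They are unlikely to separate your sites.

At extraction, the molecule is diluted with normal DNA, which could matter if lung biopsies contain more stroma than brain resections. Yet at 30% purity, a clonal heterozygous mutation in a diploid region appears at about 15%, or 75 of 500 reads, against a threshold of 25. Even one copy in four gives about 12%. Pathologists can overestimate purity, but it would have to be roughly halved before clonal losses became substantial.

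A subclonal molecule is more vulnerable, disappearing at your purity floor if fewer than about a third of tumor cells carry it. However, high lung cancer burdens are mostly clonal smoking mutations, and only specimens near the cutoff can switch category. Only unequal losses between sites distort your differences.

I would expect those differences to be close to the real ones, roughly within a few percentage points, with adrenal probably the least precise because of smaller numbers. Go ahead, stating the purity and allele frequency thresholds in the legend.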